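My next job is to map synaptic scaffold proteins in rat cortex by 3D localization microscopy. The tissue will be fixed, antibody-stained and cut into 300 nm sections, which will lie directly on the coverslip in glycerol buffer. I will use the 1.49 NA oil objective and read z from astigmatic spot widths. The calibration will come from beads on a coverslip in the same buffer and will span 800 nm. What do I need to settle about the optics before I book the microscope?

Brain tissue under an oil objective makes me think about depth. Tens of micrometres into a glycerol-mounted slice, fixed astigmatism loses z encoding even with adaptive optics. There I would keep the correction and increase the astigmatism, simulating the point spread function to hold the calibration curve constant.

These sections, though, are only 300 nm thick and sit on the glass. Every molecule will lie within the range I calibrate, in the same medium. I will use one astigmatism setting, centre the focus on the section and read z from the ordinary bead curve.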